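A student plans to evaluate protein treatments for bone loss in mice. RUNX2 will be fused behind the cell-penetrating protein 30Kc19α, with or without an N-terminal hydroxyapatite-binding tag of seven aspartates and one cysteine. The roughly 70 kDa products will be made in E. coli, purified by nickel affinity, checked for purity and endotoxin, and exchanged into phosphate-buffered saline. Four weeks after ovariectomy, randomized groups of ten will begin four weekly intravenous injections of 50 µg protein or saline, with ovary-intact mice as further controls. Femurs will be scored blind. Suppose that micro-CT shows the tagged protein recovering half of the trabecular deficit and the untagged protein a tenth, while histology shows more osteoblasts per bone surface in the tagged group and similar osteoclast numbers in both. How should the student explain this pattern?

Let's start with what differs between our two proteins. Both carry RUNX2, which drives osteoblast differentiation, and both carry the same cell-penetrating partner. Only one has the aspartate stretch, which binds calcium on bone mineral. We would expect that version to linger at bone surfaces, close to osteoblast precursors, while more of the untagged protein is taken up elsewhere or cleared.

Could the tag hold the protein so tightly that it never enters cells? Binding by a short acidic peptide is reversible, so mineral can serve as a local reservoir. Trapping would have to cancel the gain from retention, and we would then see the tagged protein doing no better than the untagged one. We see the opposite.

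Could the tag instead protect bone by coating the mineral and hindering resorption? Each 50 µg dose is roughly 0.7 nanomoles, carrying under a microgram of tag, which has no bisphosphonate-like ability to poison osteoclasts. That is very unlikely to recover half the deficit. Osteoclast counts don't measure activity, but similar counts alongside more osteoblasts point us toward formation.

We might also wonder whether the added cysteine or negative charge changes dimerization, stability or uptake. Either could contribute, but it would need to increase potency severalfold to explain the gap alone. Extra negative charge generally hinders cell entry, whereas mineral binding gives us a direct reason for the advantage.

So the student should explain the pattern as bone targeting improving local RUNX2 delivery, which increases osteoblast numbers and partly restores trabecular bone, most likely through greater formation. The untagged protein recovers only a tenth because too little reaches or stays near the relevant cells. We have inferred localization and formation rate, so labelled-protein imaging and calcein double labelling would confirm those steps, but the interpretation is sound.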